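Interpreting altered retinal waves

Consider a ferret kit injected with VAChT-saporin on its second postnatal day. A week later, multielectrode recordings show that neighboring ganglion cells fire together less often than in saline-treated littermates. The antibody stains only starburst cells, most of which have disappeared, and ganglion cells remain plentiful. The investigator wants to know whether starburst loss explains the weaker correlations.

Answering requires a survey of the entire retinal depth. Selective staining does not guarantee selective killing, and horizontal cells can be depleted as severely as starburst cells even when photoreceptors look healthy. Stain eccentricity-matched vertical sections for ChAT and for calretinin or calbindin. Count each class separately, finding horizontal cells at the inner nuclear layer's outer border, and compare losses as 1 − (treated density / control density). If horizontal cells are substantially reduced, or were never counted, the weaker correlations can be assigned only to the treatment as a whole.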